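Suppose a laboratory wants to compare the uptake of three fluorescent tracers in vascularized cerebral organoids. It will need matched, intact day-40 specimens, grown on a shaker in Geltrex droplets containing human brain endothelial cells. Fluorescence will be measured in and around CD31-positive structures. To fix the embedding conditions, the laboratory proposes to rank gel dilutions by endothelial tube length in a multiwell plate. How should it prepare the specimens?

Tube length data arise from endothelial cells connecting in a supported, motionless gel. Under those conditions, 40% Geltrex gives dense networks and 80% gives hardly any. Tracer specimens have a different history, which includes contact with tissue, collection and a month of agitation.

Organoids embedded with endothelial cells at 80% develop surface networks. If gel breakdown carries the cells to the tissue, that would help account for the difference. Meanwhile, 60% droplets generally yield more branching but break easily during collection and shaking. Following the plate ranking therefore discards a workable gel and risks leaving too few intact specimens for the tracer comparison. Very dense gel is no solution, as 95% gives wider, sparser, discontinuous vessels.

Prepare the organoids as follows:

1. On day 8, blend 5 µL of cold suspension containing 50,000 endothelial cells with 20 µL of cold Geltrex per organoid.
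2. Enclose each organoid in the mixture and set it for 30 minutes at 37°C.
3. Culture in a 1:7 mixture of endothelial and organoid media with 50 ng/mL VEGF.
4. Agitate at about 85 rpm between days 11 and 40.

Expect surface networks, with internal endothelium mainly near the edges, and place the imaging fields accordingly. CD31 staining does not itself demonstrate that a vessel carries fluid.

Before committing tracers, grow about ten organoids each at 80% and 60% with equal cell doses, plus an 80% group in the same medium without added cells. Count broken droplets throughout, as fragility could vary among lots, operators and shakers. Stain for CD31 on day 40. The last group reveals the added cells' contribution, since some lines produce networks spontaneously. The branching order given above belongs to such a line and is only a guide for others.

Produce the specimens for all three tracers at 80%, unless the softer droplets both survive and give better networks on organoids.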